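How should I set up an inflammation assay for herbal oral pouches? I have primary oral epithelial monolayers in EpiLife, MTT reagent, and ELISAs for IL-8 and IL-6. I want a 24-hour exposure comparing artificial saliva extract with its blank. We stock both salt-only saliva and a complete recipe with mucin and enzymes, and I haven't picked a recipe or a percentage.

Best answer: Whichever you pick, your reference cells will be sitting in something unfamiliar. If that provokes the same response as the product, correcting for it can discard real signal. People testing whether proteins rupture red blood cells encounter this: buffer alone can cause damage that added protein prevents, probably by coating surfaces, so they subtract too much. For you, a saliva blank rich in cytokine could let an irritating pouch pass as harmless.

Don't assume that the simpler recipe is safe, or that MTT will warn you. Salt-only saliva at 5–20% can raise IL-8 with dose, up to about 15-fold, while viability stays near 100%. Nobody knows why, and donors may differ. Complete saliva also raises IL-8 in these cells, but lowers IL-6.

Choose recipe, percentage and model together. Run both blanks at 1, 2.5, 5, 10 and 20% against medium, measuring both cytokines neat, 1:5 and 1:25. Set a tolerance from control variability beforehand, and take the highest percentage meeting it for both. If nothing does, extract in medium or pilot full-thickness tissue, where IL-8 shows no consistent rise but IL-6 can fall. Finally, check that a known inflammatory stimulus still stands out.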